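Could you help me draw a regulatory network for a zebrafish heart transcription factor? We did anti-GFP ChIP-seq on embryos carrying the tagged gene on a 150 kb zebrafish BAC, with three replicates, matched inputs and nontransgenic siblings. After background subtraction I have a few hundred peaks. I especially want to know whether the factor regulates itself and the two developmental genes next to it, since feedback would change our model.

The usual approach is to draw an arrow to the gene nearest each reproducible peak, but here that could create the very feedback you are looking for. BAC reads align to your factor's native locus and its neighbors. If extra copies multiply ChIP and input by c, subtraction leaves c × (ChIP − input), which can lift background above threshold. The siblings lack those copies, while all three replicates share them.

1. Get the BAC's complete coordinates. If necessary, align its end sequences or look for a plateau in transgenic versus sibling input coverage.
2. Count the peaks inside. Compare this with N × L/G, for N total peaks, clone length L and mappable genome size G. Count the adjacent 150 kb windows too, since real sites cluster.
3. Take every peak in the interval out of the network, whatever its score. This step matters most. If you can, also compare ChIP/input ratios between genotypes, which should cancel c, but inspect the interval afterward.
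4. Discover the motif using only outside peaks.
5. Bring back an inside peak only with independent support, such as a strong motif match near a well-defined summit. Scan random windows of equal width within the interval, because a motif that turns up everywhere proves little.
6. Confirm that no cluster bounded by the BAC's ends remains, and that the removed peaks have fewer motifs than the retained ones. If density and motif frequency there were ordinary to begin with, a flag may be enough.
7. Now assign genes and draw arrows, reporting the interval and which peaks were removed or returned.

Without support at step 5, describe self-regulation and the two neighboring links as unresolved. Real sites can lack motifs, so exclusion does not disprove them. This precaution rests on limited evidence, and neither the copy-number explanation nor the ratio remedy has been tested, which is why your own counts matter.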